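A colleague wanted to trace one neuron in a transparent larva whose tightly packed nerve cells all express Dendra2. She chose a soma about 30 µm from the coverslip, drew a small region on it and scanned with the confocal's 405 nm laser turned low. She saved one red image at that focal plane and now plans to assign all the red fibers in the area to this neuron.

The fibers cannot yet be assigned to that neuron. Violet light converts Dendra2 throughout its cone, including in cells over and under the chosen soma. Turning it down does not remove this effect, and a single optical section hides it.

She should repeat the labeling in a fresh larva by primed conversion, which her confocal can do unmodified. The essential change is to replace violet with faint 473 nm light and about 500 times as much 635 nm light, applied together through an NA 1.30 lens. She should measure 2–4 µW and 1–2 mW at the specimen, respectively. Conversion then stays within roughly a cell's thickness at this depth.

She should sweep a central circle 4–5 µm wide at about 2 µs per pixel for seconds to a minute, checking at 559 nm between bouts. A dim result calls for more time, because extra blue bleaches the protein.

Success rates in animals are unknown, so she needs side views showing one red soma. After 2–4 hours of filling, she can trace its fibers.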